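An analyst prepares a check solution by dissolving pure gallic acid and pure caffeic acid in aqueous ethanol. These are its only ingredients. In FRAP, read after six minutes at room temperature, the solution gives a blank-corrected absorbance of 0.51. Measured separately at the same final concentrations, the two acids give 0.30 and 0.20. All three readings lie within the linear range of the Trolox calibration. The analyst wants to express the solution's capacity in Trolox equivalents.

Before converting a mixture's reading, consider what it contains. FRAP becomes misleading when a phenol is accompanied by a small thiol, such as cysteine or glutathione. Two moles of thiol per mole of phenol can then roughly double the signal, or raise it almost fivefold for some pairs, more than simple recycling would suggest. Such samples call for mercury(II) masking to isolate the phenolics, or CUPRAC to obtain an additive total.

This solution consists of two phenolic acids and solvent, so it contains no thiol, and the ordinary calculation applies. The readings agree with that judgment. Their separate values sum to 0.50, and the deviation is 100 × (0.51 − 0.50)/0.50, or 2%, which is compatible with routine pipetting variation.

Subtract the calibration intercept from 0.51 and divide by the slope of the Trolox line. Multiply by any dilution that the calibration does not already account for. Report the result in Trolox equivalents, together with the reaction time and temperature. There is no reason to add mercury or change assays.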